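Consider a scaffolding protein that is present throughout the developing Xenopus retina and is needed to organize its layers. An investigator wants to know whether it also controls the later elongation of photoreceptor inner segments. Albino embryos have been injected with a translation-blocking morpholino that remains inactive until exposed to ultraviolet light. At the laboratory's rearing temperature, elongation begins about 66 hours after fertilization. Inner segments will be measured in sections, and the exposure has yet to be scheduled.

Schedule the exposure by working backward from the event:

Uncaging time = event onset − lead time.

Begin with a lead of about 22 hours, which here puts the exposure at 44 hours. Light does not remove the protein. The morpholino must be released and bind its message, and the protein already made must then decay. Cells irradiated a few hours before elongation may therefore elongate on their existing supply, making a necessary gene look dispensable.

The 22-hour figure rests on limited experience with zebrafish polarity proteins, so test it in the frog. Irradiate separate groups at 38, 44, 50 and 56 hours, and adopt the latest time that gives a robust phenotype with intact layers. Overlap with layer formation is acceptable, since residual protein probably supports that process for a while.

Stain for the protein at 66 hours before accepting any negative result. Raise injected, unirradiated siblings until fixation to detect leaky caging, and count photoreceptors as well as measuring them, because knockdown may also prevent differentiation.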